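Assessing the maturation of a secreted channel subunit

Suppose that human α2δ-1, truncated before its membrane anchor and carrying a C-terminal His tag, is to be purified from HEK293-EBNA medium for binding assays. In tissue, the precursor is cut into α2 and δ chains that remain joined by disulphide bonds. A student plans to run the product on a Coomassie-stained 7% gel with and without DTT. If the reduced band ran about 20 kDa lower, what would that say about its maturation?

It would not establish cleavage. This soluble form migrates about 20 kDa lower after reduction, much as if δ had left, yet it is mostly a single chain. The main species retains its C-terminus and its mass, and the reason it runs faster is unknown.

The student should follow the piece that is supposed to leave. Heat samples equally with and without DTT, separate them on a gel that retains 10–25 kDa products, and blot for the C-terminal tag. Cleavage moves the signal to a small band, whereas uncleaved protein keeps it in the shifted main band. Expect the latter here. A faint band may also appear near 25 kDa, probably δ from a small cleaved fraction.

For confirmation, incubate aliquots overnight at 4 °C in PBS with and without 10 mM DTT, desalt, and run linear-mode MALDI-TOF in sinapinic acid. Compare the two measured masses with each other. Cleavage would subtract δ and its glycans, but this protein's mass stays essentially unchanged.

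Describe the preparation as processed only if the reduced main species loses both the tag and the corresponding mass.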